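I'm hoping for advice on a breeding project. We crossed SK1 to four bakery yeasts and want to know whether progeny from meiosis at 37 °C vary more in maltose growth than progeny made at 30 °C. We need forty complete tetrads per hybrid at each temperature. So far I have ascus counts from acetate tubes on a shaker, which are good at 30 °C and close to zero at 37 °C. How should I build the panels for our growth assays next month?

Most people would first scale up the tubes or turn the incubator down a few degrees. Scaling up leaves you hunting for rare tetrads, and cooling gives progeny from a different treatment. Your best prospect is to sporulate on agar, which near the hot limit can turn a scant yield into a majority of cells. Keep all four hybrids until you have tried it.

Start three separate colonies of each hybrid in 5 mL YPD apiece, overnight at 30 °C. No acetate pregrowth is needed. Pellet gently for two minutes, take the cells up in 450 µL sterile water, and spread 150 µL portions on plates containing 2% agar, 1% potassium acetate, 0.1% yeast extract and 0.05% glucose.

Make both panels this way, allowing ten days at their respective temperatures. Otherwise, a difference in maltose growth could come from how the spores were produced. Don't schedule a shorter incubation without checking a time course.

Run tubes in parallel this first time. Many SK1 hybrids sporulate on warm plates, but some do not, and direct comparisons with liquid are scarce. Let tetrad yield decide, keeping one method across temperatures.

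To harvest, lift a quarter of the lawn into 1 mL water with a bent tip, taking more if necessary. Within three days, make two counts of at least 200 cells. Calculate efficiency as asci / (asci + unsporulated cells), and record the four-spored fraction separately, since asci with one or two spores cannot supply complete sets. If a fifth of all cells were tetrads, finding forty would mean screening about 200 cells.

Finally, dissect about 24 tetrads per condition to check viability among complete asci. Use the share giving four colonies to judge how many more to dissect, then begin the growth assays. Lower the temperature only for hybrids that fail both ways.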